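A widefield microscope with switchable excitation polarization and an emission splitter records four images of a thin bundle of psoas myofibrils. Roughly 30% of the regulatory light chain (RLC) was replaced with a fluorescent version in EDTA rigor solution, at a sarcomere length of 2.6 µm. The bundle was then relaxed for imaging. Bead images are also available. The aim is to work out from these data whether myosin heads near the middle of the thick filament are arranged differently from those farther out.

Each pixel depends on how many probes are present, how they point, and how the optics spread their light.

1. Begin with delivery. Overlap starts at half the exchange sarcomere length minus the thin-filament length: 1.3 − 1.1 = 0.2 µm from the M-line. Much of the proximal P-zone is therefore exposed. Strain might loosen RLC on attached heads, but access appears to matter more. Expect the label density, ρ, to be higher there than in the outer C- and D-zones.

2. Add orientation. For ideal in-line optics and immobile probes with parallel absorption and emission dipoles at angle θ to the filament, I∥∥ ∝ ρ⟨cos⁴θ⟩, each crossed signal ∝ ρ⟨cos²θ sin²θ⟩/2, and I⊥⊥ ∝ 3ρ⟨sin⁴θ⟩/8. Every channel contains ρ, so a bright center alone cannot establish a different conformation.

3. Cancel density. The total T = I∥∥ + 2(I∥⊥ + I⊥∥) + 8I⊥⊥/3 is independent of angle. Thus ⟨cos²θ⟩ = (I∥∥ + I∥⊥ + I⊥∥)/T, and P2 = (3⟨cos²θ⟩ − 1)/2. Real data also need corrections for aperture, channel sensitivity and probe motion.

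4. Add blur. With the point spread function (PSF) from the beads, T ∝ PSF ⊗ ρ, where ⊗ is convolution. Fit one density per zone, initially allowing 10% nonspecific binding. Compare with uniform labeling, since blur also dims the tips.

5. Combine the effects. Each zone contributes in proportion to its brightness, so observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ]. Fit the zonal P2 values with this expression.

6. Verify the result. Refit with uniform density, which should change P2 little, and confirm that the sarcomere average matches a whole-fiber measurement.

The explanation in step 1 is inferred, and laboratories do not all find the same pattern. Let step 4 establish its direction and size in your bundle.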